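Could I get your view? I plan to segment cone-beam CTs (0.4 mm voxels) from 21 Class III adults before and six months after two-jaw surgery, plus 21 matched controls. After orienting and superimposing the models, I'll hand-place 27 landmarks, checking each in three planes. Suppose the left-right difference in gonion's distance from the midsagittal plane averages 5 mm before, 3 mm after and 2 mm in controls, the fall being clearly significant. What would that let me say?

With changes of a few millimetres, the first thing to weigh is whether hand placement is precise enough. On 0.4 mm voxels with three-plane checking, placement error is typically of the order of 0.5 to 1 mm. Gonion is hardest to locate along the curve of the mandibular angle, whereas your measurement depends mainly on its side-to-side position, which the thin bone constrains well. Allowing for both sides and the midsagittal plane, the left-right difference might be uncertain by roughly 1 to 1.5 mm per scan. Across 21 patients, that contributes only about 0.3 to 0.5 mm of uncertainty to the mean change, well below your 2 mm fall.

That scatter is also already included in your significance test. Random inconsistency makes a real change harder to detect, and it has no reason to favour the postoperative scans. Using absolute differences lets noise inflate small asymmetries slightly more than large ones, which would, if anything, understate the improvement. Placement error therefore does not account for this result.

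You could say that transverse asymmetry at gonion was significantly reduced six months after two-jaw surgery, by about 2 mm on average, or 40%, closing roughly two-thirds of the gap to matched controls. Give the confidence interval for that paired change, and describe the remaining 1 mm as residual asymmetry if the comparison of postoperative patients with controls supports it.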